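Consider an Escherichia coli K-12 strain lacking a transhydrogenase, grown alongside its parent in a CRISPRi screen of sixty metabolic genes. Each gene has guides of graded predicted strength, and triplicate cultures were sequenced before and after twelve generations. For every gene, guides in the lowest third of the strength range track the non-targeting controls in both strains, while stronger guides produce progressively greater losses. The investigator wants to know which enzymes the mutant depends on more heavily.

Comparing only the strongest guides would overlook differences at intermediate repression, so the comparison should use whole curves. The usual summary is the area between them.

That summary can fail when a gene is so sensitive that even weak guides deplete it heavily. Both curves then lie on the fitness floor for most of their length, and a difference survives only at the weak end. Such data call for an additional comparison at zero predicted strength, with the two hit lists combined. Here, however, the lowest third of the guides are harmless in both strains. The responses unfold within the measured range, and an intercept score would compare two values near zero. Area is appropriate, and the analysis proceeds as usual.

First, calculate each guide's log2 fold change over the twelve generations and subtract the median for non-targeting guides in the same culture. Rescale predicted strength, s, to run from 0 to 1.

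Second, fit each gene separately in each strain. A convenient model is f(s) = B/(1 + exp(−H(s − M))), in which B gives the depletion plateau, H the steepness and M the midpoint. Check that the fits follow the points.

Third, evaluate f_mutant(s) − f_parent(s) on an evenly spaced grid and take the mean. A negative value says that the mutant tolerates repression less well.

Fourth, obtain a 95% interval by bootstrapping, keeping guides paired between strains and resampling cultures as well. Genes whose intervals exclude zero are candidates. Adjust across the sixty tests to control false discoveries.

Finally, plot mean fitted fitness in the mutant against that in the parent. Most genes should fall along the diagonal. If the whole cloud shifts, assess candidates against that trend, bearing in mind that a shared shift may be biological. Report the ranked area scores with their directions, and confirm the leading genes in individual cultures.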